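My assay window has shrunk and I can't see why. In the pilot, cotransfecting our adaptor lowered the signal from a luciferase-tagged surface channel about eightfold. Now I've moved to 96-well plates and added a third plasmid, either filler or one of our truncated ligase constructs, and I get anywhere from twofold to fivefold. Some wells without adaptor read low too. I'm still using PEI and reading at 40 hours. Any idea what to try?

My best bet is uneven transfection at the smaller scale, with the third plasmid diluting your adaptor. Restore the pilot's adaptor-to-channel ratio and hold total DNA at about 100 ng per well with promoterless filler. Make one PEI mix per condition (3:1 by mass), combine it with suspended cells, then dispense.

Low wells could also reflect evaporation or cells washing off, so fill the outer wells with PBS and coat with poly-D-lysine. If they track with one construct, it may be lowering the channel itself, since truncation can relieve ligase autoinhibition. Titrate it from 5 to 40 ng.

Run one plate comparing the pilot mix with and without filler, normalised to a cotransfected second luciferase. If only the filler wells suffer, adjust the DNA mix. If both do, return to the pilot format for transfection and replate at 24 hours.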